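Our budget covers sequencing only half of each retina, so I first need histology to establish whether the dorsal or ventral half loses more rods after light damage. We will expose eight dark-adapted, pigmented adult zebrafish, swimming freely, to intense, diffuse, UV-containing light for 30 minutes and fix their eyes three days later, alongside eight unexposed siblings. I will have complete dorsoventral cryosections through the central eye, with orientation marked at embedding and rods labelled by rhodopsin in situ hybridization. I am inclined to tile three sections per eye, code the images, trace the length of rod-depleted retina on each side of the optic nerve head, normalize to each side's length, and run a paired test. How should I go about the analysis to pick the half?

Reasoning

Does the optic nerve head divide this retina into the halves that would be sequenced? It is a convenient midpoint in mice, where it lies nearly centrally. In zebrafish it sits ventral to the center, so the dorsal side is longer and includes the central retina, which intense diffuse light tends to damage heavily.

Would normalizing fix that? Suppose, for illustration, that the nerve lies 60 percent of the way from the dorsal margin, and the lesion runs from 40 to 60 percent. The dorsal side scores one third depleted and the ventral side zero, yet two equal halves contain identical lengths of lesion. Because the offset recurs in every fish, a paired test could make this misleading difference look convincing. Dorsal may truly be worse, but that comparison risks favoring it through geometry alone.

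Is depleted length a fair measure of rods lost? Only if starting density and severity are similar along the section. Rod density varies regionally, and a partly thinned stretch could be scored as intact. Stressed survivors can also reduce rhodopsin transcription. By three days much of the cell death should have occurred, so missing signal should locate the lesion reasonably well, but its depth needs counts against the siblings.

Could uneven illumination make the result arbitrary? Free swimming in diffuse light averages out heading, and any consistent shielding by pigment will apply to the sequenced fish too. That does not worry me.

I would keep the coded, tiled sections, with two changes. First, trace each retina from margin to margin and divide it at half its arc length, using that same boundary for dissection. Second, count rod nuclei in equal bins and subtract them from sibling counts at matching positions. Sum the deficits within each half, average sections and eyes to one pair per fish, and run the paired test on those eight pairs. I am fairly confident that choosing the half with the larger deficit will serve the sequencing well.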